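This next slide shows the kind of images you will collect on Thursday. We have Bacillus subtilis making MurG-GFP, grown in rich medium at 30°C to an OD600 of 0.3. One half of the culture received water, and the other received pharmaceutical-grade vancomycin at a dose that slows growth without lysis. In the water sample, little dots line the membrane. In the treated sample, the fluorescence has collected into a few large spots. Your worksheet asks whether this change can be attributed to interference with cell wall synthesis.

Yes, it can, and that is the answer you should write.

When would I hesitate? I would hesitate if the tube held an unknown compound, or something that collapses the membrane potential. Valinomycin, for example, clusters the fluid domains where MurG sits, and so produces large spots without binding a wall precursor. With an unknown, you would have to ask whether small foci survived, disappeared or gave way to cytosolic signal, and then test the potential and MreB movement.

But look at what went into this tube. Pure vancomycin has an established target. It binds lipid II, and it is neither an ionophore nor a pore former. We already know the mechanism, and we are looking at one of its consequences in intact cells. The water sample came from the same culture, so growth phase does not explain the difference either.

So compare the two samples at matched exposure, describe the redistribution, and attribute it to vancomycin's action on wall synthesis. You need no further experiment to answer this question.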